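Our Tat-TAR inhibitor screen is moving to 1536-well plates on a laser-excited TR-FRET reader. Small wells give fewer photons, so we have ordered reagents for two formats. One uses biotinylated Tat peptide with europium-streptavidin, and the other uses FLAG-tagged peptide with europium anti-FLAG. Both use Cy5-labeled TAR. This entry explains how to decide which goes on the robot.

1. Rank the formats by how much signal disappears when binding is disrupted. Streptavidin can give a bright but largely nonspecific Tat-TAR signal that hides inhibitors, and a better reader cannot correct that.
2. Measure the 665/615 nm emission ratio with and without peptide to establish background.
3. Substitute labeled bulge-deleted RNA, then tagged arginine-substituted peptide. Each should bring the ratio toward background because each damages the binding site. The RNA mutant may retain some signal.
4. Add each unlabeled wild-type partner, starting at tenfold excess. Most of the signal should go, while unlabeled mutants should leave it intact. This shows whether an inhibitor could register.
5. Reject any format that fails, however bright. FLAG with a short hairpin is the likelier choice, and five to ten times background can be enough.
6. At the final well volume, calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from uninhibited and competed wells. Aim above 0.5, so that displacement stands clear of noise.

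The evidence against streptavidin covers one binding pair in one buffer, so keep it if it passes.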